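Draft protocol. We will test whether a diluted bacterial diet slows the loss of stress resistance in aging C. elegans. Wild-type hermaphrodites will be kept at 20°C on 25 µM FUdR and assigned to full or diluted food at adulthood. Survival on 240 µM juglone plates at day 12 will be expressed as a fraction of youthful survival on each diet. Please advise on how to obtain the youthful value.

Comments. This fraction lets a single reference age stand for the animal at its best. If a trait improves before it deteriorates, an early reference sits below the summit, and the later loss is understated or even counted as a gain.

Day 1 is the tempting choice, but juglone resistance can be lowest then, peak near day 3, and still exceed its starting value on day 12. Both diets could appear to prevent decline. Greater uptake by the youngest adults might contribute, though this is untested, and early gains may also be real defenses. Laboratories disagree about the rise, so check for it before accepting day 1 as the denominator.

1. Sample days 1, 3, 5, 8 and 12 on both diets, recording hours since the final molt.
2. Stagger cohorts so that all ages meet one fresh plate batch together.
3. Score hourly, with at least three biological replicates of twenty worms per age and diet.
4. Repeat with heat and with 2–4 mM paraquat scored daily, treating a reversal confined to juglone as assay-specific.
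5. Calculate each diet's loss from its own observed peak.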